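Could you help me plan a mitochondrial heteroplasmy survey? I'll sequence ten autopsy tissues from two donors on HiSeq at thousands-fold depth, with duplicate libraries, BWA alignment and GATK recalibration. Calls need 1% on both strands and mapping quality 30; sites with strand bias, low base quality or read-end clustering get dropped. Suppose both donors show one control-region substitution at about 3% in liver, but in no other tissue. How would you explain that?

What I am counting is reads carrying a different base, so I ask what would supply them if liver had no true variant. Nuclear copies of mitochondrial DNA could recur in both donors, but they should show most strongly in tissues with few mitochondrial genomes. Liver has many, so the pattern points the wrong way.

A sequence-dependent error would also recur, but it should appear in the other nine tissues. Post-mortem damage could differ by organ, yet it should scatter over many sites, and is unlikely to reach 3% at one position on both strands in duplicate libraries. Contamination by another person's DNA should bring their other haplotype variants at similar fractions, which is easy to check in the same reads.

I would therefore read this as real, recurrent, liver-specific heteroplasmy. The likeliest explanation is that the substitution arose independently in each donor, or was present at trace levels, and accumulated with age because liver favours it. The control region governs replication, so a tissue-dependent replication advantage is plausible, although two donors cannot separate that from a liver-specific mutational hotspot. I would proceed as planned, inspect subthreshold counts in the other tissues, and test more livers across a range of ages.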